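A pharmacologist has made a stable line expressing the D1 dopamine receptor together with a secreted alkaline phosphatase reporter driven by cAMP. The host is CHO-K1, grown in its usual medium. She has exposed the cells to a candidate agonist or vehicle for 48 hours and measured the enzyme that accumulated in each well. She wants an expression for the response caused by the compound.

Accumulated signal is average production rate multiplied by time, t. Let b be the basal rate, e the contribution from cell-derived dopamine, and a the increase caused by the compound. Then vehicle gives V = (b + e)t, and treatment gives T = (b + e + a)t.

In dopamine-producing hosts such as PC12, e can consume much of the available response and shrink a, which justifies antagonist during growth and reserpine during testing. CHO cells do not make dopamine, so e = 0. She can keep her ordinary cultures and report T − V = at.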